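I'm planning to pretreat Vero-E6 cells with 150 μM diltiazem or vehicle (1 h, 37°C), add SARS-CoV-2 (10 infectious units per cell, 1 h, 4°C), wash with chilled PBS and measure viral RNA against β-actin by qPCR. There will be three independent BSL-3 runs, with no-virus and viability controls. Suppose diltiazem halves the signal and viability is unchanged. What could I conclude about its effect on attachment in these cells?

At 4°C, entry and replication are essentially stopped, so I'd expect RNA remaining after washing to represent surface-bound virus. Normalising to β-actin accounts for cell recovery, and unchanged viability argues against toxicity.

I do wonder whether ten infectious units per cell could distort the comparison. That would require binding sites to approach saturation, which seems unlikely when only a fraction of the inoculum attaches during one cold hour. Below saturation, the proportional reduction should depend little on dose. Even saturation would tend to hide an affinity change or reflect a real loss of sites, so I can't see it creating a false halving.

Could the reference move instead? β-actin RNA would have to double after just one warm hour with the drug, which is improbable and would show as a shift of about one cycle at equal input.

I'd conclude that pretreatment with 150 μM diltiazem reduces SARS-CoV-2 attachment to Vero-E6 cells by about half under these conditions. Whether that reflects less surface ACE2, altered attachment factors or calcium channel blockade remains open, as does the size of any effect on productive infection.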